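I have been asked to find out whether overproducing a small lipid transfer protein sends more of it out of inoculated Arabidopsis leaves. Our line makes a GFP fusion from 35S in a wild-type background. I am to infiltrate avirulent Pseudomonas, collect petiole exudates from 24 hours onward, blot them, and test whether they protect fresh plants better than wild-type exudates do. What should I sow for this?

The exudate comes from an infected leaf, so that is where the protein has to be in excess. Bright GFP in healthy plants won't establish it.

I know a 35S-driven GUS fusion can stain more faintly in Arabidopsis leaves 14 to 20 hours after avirulent Pseudomonas goes in, while distant veins stay stained. That rules out an upper leaf as my stand-in. Yet other 35S transgenes keep or increase their output after infiltration. The picture varies from lab to lab without explanation, so I can't borrow anyone's answer.

I'll sow for four groups: our line and wild type, each with bacteria or buffer. Three plants per group per harvest is my minimum. I'll freeze infiltrated blades at 18 hours, and another set when I collect exudate.

For detection I need the antibody to the lipid transfer protein itself. Anti-GFP would leave me blind to native protein, which infection might raise in wild type until there is little difference to test. I'll add the native and fusion bands and divide by a total protein stain. My fallback is RT-qPCR within the shared coding region, against references that stay stable in infection, though that only tells me about RNA.

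Then I have two comparisons. Infected against mock tells me which level to quote: the uninfected one if nothing shifts, for this protocol only, and the infected one if it does. Infected line against infected wild type matters more, since it tells me whether I have overproduction at all.

If the fusion declines, I'll still run the protection assay, because a fusion can dwindle locally and yet support resistance in distant leaves. But unless our blades clearly beat infected wild type, I'll write up any lack of extra protection as an open question. That means sowing 24 additional plants this week.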